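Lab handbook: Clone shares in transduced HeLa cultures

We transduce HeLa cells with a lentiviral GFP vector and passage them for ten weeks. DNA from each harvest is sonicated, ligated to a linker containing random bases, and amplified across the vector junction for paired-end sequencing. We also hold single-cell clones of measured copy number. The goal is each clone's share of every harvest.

A clone's reads share one flank, so a local difference from the reference affects them together.

1. Align with BWA-MEM, filtering on mapping quality and three exact genomic bases at the junction. A 95% whole-read BLAT identity cutoff can silently erase even the dominant clone.
2. Test filters on the banked clones, because dropout is site-specific. With k copies, expect k sites near 1/k each.
3. Divide each site's distinct linker tags (UMIs) by the all-site total, and cross-check with reads. Large clones exhaust shear lengths, so length counts underestimate them even after correction.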